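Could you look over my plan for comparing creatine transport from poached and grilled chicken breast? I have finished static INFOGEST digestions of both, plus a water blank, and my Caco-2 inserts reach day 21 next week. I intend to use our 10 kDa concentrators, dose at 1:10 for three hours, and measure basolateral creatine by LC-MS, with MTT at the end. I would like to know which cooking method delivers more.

A quick run could credit either chicken with absorption that is really leakage. At 1:10, a 10 kDa filtrate can sharply reduce transepithelial electrical resistance (TEER) even though MTT stays normal. Switch to 3 kDa, which generally spares the barrier.

Clarify all three digests at 4,500 × g for 10 minutes, then ultrafilter at 4,000 × g for 60 minutes, both at 4°C. Measure creatine before and after to check recovery. Filter at 0.22 µm and keep at −80°C.

Pilot three hours on washed monolayers at 1:10 in serum-free, phenol red-free DMEM, with medium-only controls. Take TEER immediately before and after, and calculate 100 × (treated after / treated before) / (control after / control before). Proceed when this and viability both reach 80% of control.

A failing blank implicates digestive fluids, whereas failure with chicken alone implicates the meat. Dilute further in either case. Tolerance of 1:5 depends on the food and needs its own test. Laboratories report mixed outcomes with this preparation, so confirm it on your cells.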